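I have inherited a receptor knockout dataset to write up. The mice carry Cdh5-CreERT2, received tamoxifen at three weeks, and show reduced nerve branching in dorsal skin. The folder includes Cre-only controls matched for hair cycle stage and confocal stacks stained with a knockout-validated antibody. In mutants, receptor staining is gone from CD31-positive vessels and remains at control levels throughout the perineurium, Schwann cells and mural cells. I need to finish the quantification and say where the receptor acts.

The first thing to establish is which cells actually lost the receptor, and the antibody stacks answer that. It disappeared from endothelium and stayed in the other populations this driver might reach.

I check because Cdh5-CreERT2 can also recombine the VE-cadherin-positive perineurium around skin nerves. When those cells express a floxed gene and lose it, altered branching could originate in the nerve's own sheath, and a more selective driver is needed to decide. Here the sheath demonstrably retains the protein in the animals with the phenotype, as do Schwann and mural cells. That explanation does not apply, and I have no reason to request another cross.

I will proceed with the ordinary analysis. I will code the image files to hide genotype, count branch points in equivalent skin regions, and average the fields to obtain one value per mouse. Then I will compare mutants with the stage-matched controls and report the difference with its confidence interval. The receptor staining goes beside that graph, and I will conclude that the endothelial receptor is required for normal cutaneous nerve branching.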